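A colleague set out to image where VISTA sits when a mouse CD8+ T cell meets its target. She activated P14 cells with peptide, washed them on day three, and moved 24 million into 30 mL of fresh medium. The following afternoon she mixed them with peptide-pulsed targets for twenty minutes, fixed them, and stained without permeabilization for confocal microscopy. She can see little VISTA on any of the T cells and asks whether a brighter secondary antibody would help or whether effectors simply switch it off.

The first thing to revisit is the transfer into 30 mL, which left the cells at 0.8 × 10⁶/mL. That is good for growth, but below roughly 3 × 10⁶/mL, surface VISTA disappears from these cells within 24 hours. Effectors are capable of expressing it, and they retain it for 72 hours or longer when packed closely. Her images therefore cannot show that activation turns it off, and a brighter reagent cannot reveal protein that has left the surface.

I recommend repeating the work as follows.

1. Calibrate in the intended vessel at 0.5, 1, 2, 3 and 5 × 10⁶/mL. Stain beside a knockout or isotype control before plating, a day later and at the imaging endpoint. Take the lowest density that preserves staining and viability. This matters because the threshold comes from a single group.
2. After each wash or split, limit the volume in mL to the live count divided by 3 × 10⁶, or by the calibrated density. Her cells would fit in 8 mL at most.
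3. Start with 200 µL per flat-bottom well of a 96-well plate. If she needs a dish, keep concentration times volume divided by area near 2 × 10⁶ cells/cm² as well. That is an extrapolated precaution in case contact matters.
4. Watch for yellowing and cell death, and feed by swapping part of the medium for an equal amount.
5. Imaging needs separated cells, so dilute only as the targets are added, then fix promptly. Loss can begin within hours. Handle all conditions at equal density.
6. Stain an untreated companion well at fixation to confirm that VISTA was available to be imaged.

If the companion cells are clearly positive by flow and the images remain faint, it will then be worth working on fixation and detection.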